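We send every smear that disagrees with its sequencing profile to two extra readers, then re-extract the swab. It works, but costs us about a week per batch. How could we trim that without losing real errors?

I'd escalate only the major disagreements, use one extra reader first, and re-extract only when the slide reading holds up. Many mismatches are real differences between what a smear and 16S measure, and repeating them just returns the same answer.

Start with the checks that take minutes. Plot the mismatches on the plate map and look at blanks, mocks, read depth and sample IDs. Clusters or reciprocal pairs suggest a swap or contamination, which should be handled at plate level before anyone rereads a slide.

Then sort the rest by written rules. A Nugent score of 0–3 with a clearly BV-type profile, or 7–10 with L. crispatus dominance, always gets reviewed, as does anything with failed QC. Differences of one category near a cutoff can usually just be logged. So can those with a plausible explanation, such as L. iners, which stains variably and can be mistaken for Gardnerella, or Bifidobacterium, which can be counted as lactobacilli. In nonpregnant women of reproductive age, also just log a 0–3 with Enterococcus or Staphylococcus dominance, since these uncommon communities most often score low despite having few lactobacilli. Still review any that would change a primary endpoint or eligibility.

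Send the flagged slides to one blinded reader, mixed with a few concordant ones, and call the third only if the two readings differ in category. If the mismatch survives, run Lactobacillus and Gardnerella qPCR on the existing DNA, which takes an afternoon. If that agrees with the slide, remake the library. If it agrees with the sequencing, re-extract, ideally from a spare swab, since the same extract can't reveal an earlier swap. Let those repeats join the next run while you release the rest of the batch.

Before switching, apply these rules to your last several batches and count how many confirmed errors they would have missed and which step caught each one. Afterwards, keep sending a random 10% of the skipped mismatches through the full process, and tighten the rules if real errors appear. If reader availability is the main delay, photograph the fields at the first reading so that reviews can happen while the sequencer runs.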